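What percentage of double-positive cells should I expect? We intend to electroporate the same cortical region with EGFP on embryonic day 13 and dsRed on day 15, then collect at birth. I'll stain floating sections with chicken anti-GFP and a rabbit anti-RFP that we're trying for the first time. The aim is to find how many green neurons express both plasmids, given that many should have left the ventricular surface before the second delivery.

Your timing suggests limited true overlap, but the stained percentage also depends on whether an untried probe can discriminate between two labels in the same tissue. A probe that responds to both adds false doubles, and has the most room to do so when real doubles are uncommon.

If your anti-RFP sees EGFP, early-born neurons will seem to have taken up the later plasmid. You would underestimate how well two days separates the cohorts.

Some rabbit anti-RFP antibodies do see EGFP. Expect modest overlap with a specific antibody, but potentially nearly 100% of green cells with a strongly cross-reacting one. You would still find red-only cells, since dsRed-only cells don't turn green. I can't predict which kind you have, and high overlap alone wouldn't establish co-expression.

Include brains given each plasmid alone, processed with all antibodies and imaged identically. Let c be the fraction of EGFP-only cells scored red, and f the experimental overlap. True overlap is about (f − c)/(1 − c), assuming comparable EGFP levels and complete dsRed detection, but this becomes unstable as c nears one. If omitting anti-RFP removes the control's red signal, restain with another antibody, recheck both controls and take your percentage from that.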